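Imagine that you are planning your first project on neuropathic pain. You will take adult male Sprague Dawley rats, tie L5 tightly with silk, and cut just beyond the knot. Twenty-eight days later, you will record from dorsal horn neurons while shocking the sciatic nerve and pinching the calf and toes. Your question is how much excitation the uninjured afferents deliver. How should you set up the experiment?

Free the L5 stump and everything that has grown from it, and cut it all again at the original injury site just before you record. That abolishes evoked L5 responses and leaves you with spared input.

Why cut a nerve twice? Because in these animals it grows around your knot and rejoins the sciatic nerve. By two weeks, a sciatic shock activates some L5 root filaments. By four, it activates most, and mechanical receptive fields below the knee are robust. Axons get to the paw in roughly three to four weeks. On day twenty-eight, then, all three of your stimuli can enter through the nerve you thought was gone.

Let's take the work in order. If you want to trace the return to the paw, begin right after the first transection. Inject 10 µl of Fast DiI, at 5 mg/ml in DMSO, subcutaneously into the paw, and look for labeled L5 ganglion cells when you collect tissue. Don't take an unlabeled ganglion as proof of disconnection. At three weeks, the nerve conducts although the dye often hasn't appeared.

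On recording day, put the ligature under a dissecting microscope and look at its ventral side, just proximal to the silk. You're hunting for a strand that joins the sciatic nerve, translucent early and whiter later. Go slowly, because any regrowth you miss can still carry signals. Free it all, make your cut, and record.

Finish by confirming disconnection. Tease filaments 30–50 µm across from most of the L5 dorsal root and stimulate the sciatic nerve. You want no evoked activity there and a clear response in the L4 root.

Your second cut also silences almost all spontaneous L5 discharge, and that could alter dorsal horn excitability. So keep the interval between cutting and recording consistent, and state it in your methods.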